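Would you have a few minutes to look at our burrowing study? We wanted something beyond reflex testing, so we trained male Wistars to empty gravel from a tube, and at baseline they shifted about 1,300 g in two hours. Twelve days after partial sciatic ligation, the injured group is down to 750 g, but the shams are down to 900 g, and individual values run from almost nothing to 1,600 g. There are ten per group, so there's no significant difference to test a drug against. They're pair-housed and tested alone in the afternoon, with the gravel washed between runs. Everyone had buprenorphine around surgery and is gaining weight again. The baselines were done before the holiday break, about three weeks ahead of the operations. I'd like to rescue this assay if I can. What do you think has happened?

My best bet is that the burrowing habit lapsed. Nearly five weeks and a holiday separated baseline from testing, and a fall in both groups with huge scatter fits rats that are out of practice. Next is lingering soreness from the thigh dissection, which should fade by about three weeks. Being alone in the afternoon, or gravel left damp or smelling of detergent, could add noise. Buprenorphine should be long gone.

Plot each rat against its baseline, then run three daily sessions with thoroughly dry gravel, the first with cagemates together and the others alone. A quick sham recovery points to lost practice, while a gradual one over the following week suggests soreness. If the shams recover and the ligated rats stay low, you have your drug window. Use a randomised vehicle and drug crossover, including shams to detect sedation.

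Next time, take three baselines in the week before surgery, exclude poor burrowers beforehand (under 500 g is a common cutoff), allocate by baseline and keep up twice-weekly sessions. Testing near lights-off may help. Average two or three sessions per time point and use baseline as a covariate. You may need 15 to 20 per group, but calculate that from the retest scatter.

If the groups still overlap, conditioned place preference to an analgesic is a good non-reflex fallback.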